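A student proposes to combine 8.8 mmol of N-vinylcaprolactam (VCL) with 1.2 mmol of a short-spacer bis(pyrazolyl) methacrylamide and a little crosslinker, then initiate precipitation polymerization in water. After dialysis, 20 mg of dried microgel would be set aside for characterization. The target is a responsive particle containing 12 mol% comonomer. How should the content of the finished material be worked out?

Batch VCL particles contain more short-spacer pyrazole methacrylamide than their feed, reaching about double or, at worst, pure comonomer. The calculation must therefore start from the solid.

Proton NMR area per proton is proportional to moles. In CDCl₃ with s moles of benzyl benzoate, comonomer moles are thus n = sR, where R is the comonomer-to-benzoate ratio of those areas for unobstructed peaks.

For comonomer molar mass M, the remaining mass, crosslinker aside, represents v = (0.020 − nM)/139.2 moles of VCL. If n/(n + v) exceeds 0.12, change to BPMA-L, a long-spacer methacrylate that reproduces 5–15 mol% feeds.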